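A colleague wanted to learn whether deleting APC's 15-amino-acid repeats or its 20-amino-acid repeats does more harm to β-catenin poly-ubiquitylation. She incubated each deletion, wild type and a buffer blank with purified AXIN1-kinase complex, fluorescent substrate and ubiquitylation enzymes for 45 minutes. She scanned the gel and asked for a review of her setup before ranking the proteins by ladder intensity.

The components are right, but the kinases were running flat out. Under those conditions AXIN1 supports extensive ubiquitylation even in the buffer blank, so a deletion retaining useful activity may be indistinguishable from no APC. Unless her wild-type and blank lanes are already far apart, she should repeat the experiment with GSK3 partly inhibited.

All four reactions should receive about 5 µM CHIR-99021 ahead of 5 mM ATP and end after 30 minutes. Because APC accelerates phosphorylation, the blank loses proportionally more signal, and a gap of around sixfold is a reasonable expectation. The same reasoning disqualifies this dose as a negative control. For that, she should leave out the AXIN1-kinase complex.

The best concentration is not firmly established. She can find hers by comparing wild type with the blank over 0 to 20 µM at constant DMSO, seeking the greatest ratio with the blank still quantifiable and substrate left over.

She should then measure the share of β-catenin carrying more than two ubiquitins, subtract the blank, and express each deletion's gain relative to wild type's across three independent runs.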